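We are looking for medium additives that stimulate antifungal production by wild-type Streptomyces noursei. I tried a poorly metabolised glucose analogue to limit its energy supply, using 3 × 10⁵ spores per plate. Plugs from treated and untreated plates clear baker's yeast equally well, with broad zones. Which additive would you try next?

Give this one another chance at roughly 10³ spores per plate. Dense growth can itself trigger production, probably because food runs out, so your untreated cultures may already be doing what the additive should provoke. Run treated and untreated plates at 10³, 10⁴ and 10⁵ spores on equal agar volumes, and judge the additive where untreated zones are small but growth is reliable. That series also checks the explanation, which has modest support and has not held in every lab. Compare extracts by LC-MS before rejecting the additive, because zones can miss real differences.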